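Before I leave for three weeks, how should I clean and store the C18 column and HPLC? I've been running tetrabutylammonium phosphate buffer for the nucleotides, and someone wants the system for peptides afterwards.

Wash out the buffer with mostly water first, then store the column in about 65% acetonitrile. Going straight to strong organic solvent can precipitate phosphate. Keep this column for ion pairing only, because tetrabutylammonium never fully washes off, and have your colleague use a different one.

For a 4.6 by 150 mm column, I'd run the following at 1 ml/min, scaling for other sizes:

- Replace the buffer with water and purge every channel that carried it.
- Wash with 5 to 10% methanol for 45 minutes to remove salts.
- Run 50% methanol for 45 minutes, then 90% acetonitrile for 30 minutes, to remove retained material and much of the reagent.
- Finish with 65% acetonitrile for 20 minutes, unless the manufacturer specifies otherwise. Cap both ends, label it and store at room temperature, along with its guard.

Next, fit a union in place of the column. Flush each used channel with water for about 20 minutes, then with 50% methanol containing 0.1% formic acid, which helps shift adsorbed tetrabutylammonium. Run several full volume injections of each wash to clean the needle, loop and valve. Rinse and refill the seal wash and needle wash, and replace the buffer bottle and inlet filter. Finally, flush out the acid and leave all lines in 50% methanol to prevent growth, with the lamp and pump off.

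Ask before you go whether the peptide work involves mass spectrometry. For UV detection, this cleaning and a couple of clean blank gradients should be enough. Tetrabutylammonium, however, gives a persistent signal at m/z 242 in positive mode and suppresses peptide ionization, even in collected fractions. In that case another HPLC is the best option, as cleaning yours may mean replacing tubing and seals.

Save a standard chromatogram before washing. When you return, pass through 5 to 10% methanol before introducing buffer, and allow at least an hour of equilibration before comparing retention times.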